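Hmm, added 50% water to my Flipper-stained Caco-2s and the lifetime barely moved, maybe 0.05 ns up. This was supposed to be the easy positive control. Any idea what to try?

My best bet is that the cells barely swelled. Confluent Caco-2s have tight junctions and a fairly water-tight apical surface, and their microvilli and folds provide spare membrane that buffers tension. Try sparse cells or the edges of small islands, one or two days after plating. If they are on filters, dilute the basolateral side too.

The shock may also have been mild. Adding half a volume of water only takes you to about 200 mOsm. Exchange the bath for one part medium to one or two parts water, about 150 or 100 mOsm, keeping dye concentration and temperature constant.

You could also have missed the peak, because cells regulate their volume within minutes. Record the same field before the change and every 15 to 30 seconds afterwards. Analyse only the plasma membrane, since internalised dye dilutes the response, and check that the focus holds.

A quick xz scan before and after helps separate these. No height increase points to poor swelling, while a brief one points to timing.

For an easier positive control, go hypertonic. Add sucrose to a final 300 to 500 mM in medium, and the lifetime should fall by a few tenths of a nanosecond within minutes. If that fails too, stain freshly with 1 µM Flipper for 15 minutes without serum and check your fit and count rate.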